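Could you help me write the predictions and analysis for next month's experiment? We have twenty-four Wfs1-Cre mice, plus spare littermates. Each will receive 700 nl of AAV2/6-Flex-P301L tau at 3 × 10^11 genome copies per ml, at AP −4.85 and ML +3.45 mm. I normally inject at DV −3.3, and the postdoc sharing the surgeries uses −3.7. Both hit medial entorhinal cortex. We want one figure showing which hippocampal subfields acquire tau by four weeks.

Write a separate prediction for each depth, and do not pool the animals. At DV −3.3, expect tau in CA1 stratum lacunosum, CA1 pyramidal cells and the subiculum, with little in the dentate gyrus. At −3.7, expect dentate tau with weaker CA1 labeling. The familiar rule that Wfs1 neurons supply CA1 predicts spread only for the dorsal placement, and averaging would blur the two patterns. If you want only early Alzheimer-like spread, both surgeons should use −3.3.

1. Calibrate in the spare littermates. Inject a Cre-dependent reporter at each depth, co-stain for Wfs1 and reelin, and determine whether axons reach CA1 stratum lacunosum or the dentate molecular layer. The depth effect has limited support, so you cannot assume an exact boundary or ratio.

2. If you keep both depths, have each surgeon perform both. Reserve some mice for collection at one week.

3. Map every injection's center and ventral extent. Have someone who cannot see the hippocampal result classify it as dorsal or ventral.

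4. At four weeks, stain serial sagittal sections spanning about 0.9 to 3.2 mm lateral. In CA1 and the dentate, count somata whose human tau signal is at least double that of negative neurons in the same image, then divide by subfield area.

5. Plot CA1 density minus dentate density for each mouse, grouped by placement. Predict positive values dorsally and, with less confidence, negative values ventrally.

6. Verify transfer. The one-week brains should show tau largely restricted to entorhinal neurons. Use in situ hybridization to look for stray viral expression in CA1, which also expresses Wfs1. After dorsal injections, it should account for only a small share of positive cells. The dentate lacks Wfs1, so somatic tau there supports transfer and does not imply that Cre specificity failed.

Repeat the calibration if you change the animals' age, the volume or the serotype.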